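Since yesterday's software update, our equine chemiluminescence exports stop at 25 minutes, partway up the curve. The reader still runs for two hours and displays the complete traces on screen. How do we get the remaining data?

Your data are almost certainly still in the saved run files, since the screen shows the full traces. Most likely the update reset the export range or template. Copy the original files somewhere safe, then work through these steps on a copy.

1. Open the export in a text editor, or check every sheet if it is a workbook. If the later readings are there, the problem is your import range or macro, probably because the layout changed.
2. Export manually from the open run, choosing raw kinetic data and all cycles or time points. Look for an end time of 25 minutes or 1,500 seconds, or a cycle limit that equals 25 minutes at your reading interval. If the old template still cuts off, build a new one.
3. Check whether the protocol has several kinetic blocks or a calculation window ending at 25 minutes. The export may now include only the first, so select them all. If you use automatic export, make sure it happens after the final read.
4. Try CSV or tab-delimited text, with time points in rows. The old .xls format holds only 256 columns, which would cut off at about 25 minutes if you read every six seconds.
5. If exporting still fails, switch the trace display to its table view and copy the values into a spreadsheet, in sections if necessary.

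A quick way to narrow it down is to re-export a run from before the update. If that is also cut short, suspect the global export settings or a bug. If it is complete, look at the current protocol.

Failing that, send the manufacturer a run file, its shortened export and both version numbers, and ask for a full export and a patch or rollback. Check before downgrading, as the older version may not open newer files.

Once it works, confirm that the export reaches 120 minutes, save the template, and recalculate any peaks or areas from the shortened files.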